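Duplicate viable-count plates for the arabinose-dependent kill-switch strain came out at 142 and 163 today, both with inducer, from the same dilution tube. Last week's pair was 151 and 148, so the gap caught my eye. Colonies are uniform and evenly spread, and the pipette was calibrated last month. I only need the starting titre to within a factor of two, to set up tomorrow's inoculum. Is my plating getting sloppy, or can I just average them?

Just average them. Your plating is fine.

Random sampling alone gives a count near 150 a standard deviation of about 12, the square root of the count. Even with perfect technique, duplicates will differ by 21 or more roughly one time in four. Last week's pair was simply unusually close, and the two means, 152.5 and 149.5, are almost identical.

For tomorrow's inoculum:

1. Divide 152.5 by the volume plated in mL, then multiply by the dilution factor. For example, 0.1 mL of a 10^-6 dilution would give 1.5 × 10^9 CFU/mL.
2. Divide the number of cells you want by that titre to get the volume to add.
3. Keep arabinose in the medium and in any diluent the cells will sit in, so that the switch doesn't trip during setup.

The counting uncertainty on your mean is about 11% at 95% confidence, comfortably inside a factor of two, so there is no need to replate. For future pairs at this density, a gap only deserves a second look if it is repeatedly above about 35 colonies.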